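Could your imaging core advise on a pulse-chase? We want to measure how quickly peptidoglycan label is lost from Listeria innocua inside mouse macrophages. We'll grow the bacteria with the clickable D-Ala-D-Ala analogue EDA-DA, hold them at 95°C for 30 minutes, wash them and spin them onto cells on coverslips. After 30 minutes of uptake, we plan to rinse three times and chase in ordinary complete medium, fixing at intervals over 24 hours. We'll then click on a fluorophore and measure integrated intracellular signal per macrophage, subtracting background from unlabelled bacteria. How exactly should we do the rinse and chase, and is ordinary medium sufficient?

The usual reason for a special chase medium is that extracellular bacteria keep growing and entering cells. Thirty minutes at 95°C should thoroughly kill Listeria innocua, which forms no spores, so gentamicin would have nothing to do. Heating should also stop the bacterial enzymes that remodel the wall, while the peptidoglycan and its alkyne should survive. Label loss should therefore mainly reflect macrophage processing.

Could released label be reused? Dead bacteria can't incorporate it and macrophages don't make peptidoglycan, so I see no reason to add unlabelled dipeptide. Serum enzymes might attack exposed walls, but that matters little for particles already inside phagosomes. And since you click after fixation, the dye never experiences phagosomal acidity or bleaching during the chase.

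That leaves the timing and the denominator. A few surface-bound bacteria will survive rinsing and enter late, but that should only slightly blur the start of a 24-hour curve. Cell division would lower signal per macrophage without any degradation. That is minor in resting primary cells, although with a fast-growing line such as RAW 264.7 you should correct for the increase in cell number.

I'm confident ordinary complete medium is sufficient, so go ahead as planned. After the 30-minute uptake, aspirate and rinse three times with warm PBS containing calcium and magnesium, using about 1 mL per well in a 24-well plate. Pipette down the wall, swirl gently and keep the coverslips wet. Fix the first coverslip immediately as time zero, and return the rest to warm complete medium at 37°C in your usual CO2. Fixing at 1, 2, 4, 8 and 24 hours would be a reasonable series, each with a quick rinse and 15 minutes in 4% paraformaldehyde. Then permeabilize and click them all together.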